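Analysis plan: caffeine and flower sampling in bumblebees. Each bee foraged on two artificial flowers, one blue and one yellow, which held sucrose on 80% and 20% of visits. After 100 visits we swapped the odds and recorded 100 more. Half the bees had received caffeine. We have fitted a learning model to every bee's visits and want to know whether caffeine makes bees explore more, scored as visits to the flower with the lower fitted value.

A quick comparison could label persistent bees as adventurous. After the swap, the lower-valued flower is usually the former favourite, so stronger habit raises this score without any extra exploration. Discarding early visits will not help, because habit can outlast value relearning by dozens of choices.

We will therefore report post-swap lower-value visits separately for each direction, with denominators, and compare groups at the pre-swap plateau, where habit and value agree. General randomness should raise both phases. An excess only towards the former favourite afterwards will suggest habit or slow relearning.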